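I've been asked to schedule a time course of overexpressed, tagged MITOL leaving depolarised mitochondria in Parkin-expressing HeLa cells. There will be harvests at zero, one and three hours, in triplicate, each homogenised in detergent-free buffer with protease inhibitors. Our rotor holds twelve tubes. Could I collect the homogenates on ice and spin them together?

That would give unquenched samples unequal waits, and any continuing reaction would go furthest in the oldest. I remember that SpyCatcher can keep bonding to its peptide partner in stored gel samples, possibly by refolding, so older samples look better coupled.

My zero-hour samples would wait longest. If release grows with standing, their inflated baseline could hide real relocation, and triplicates would only repeat the bias.

Tagged MITOL can detach substantially during fractionation despite four membrane spans, probably through p97. I'll therefore stagger the treatments to finish together, then spin promptly at 3,000 × g and 100,000 × g. The p97 inhibitor NMS-873 goes into the lysis buffer at 10 µM, never the cultures, where it would block real movement. Since its own benefit is unproven, the three spare places go to vehicle-lysed baseline samples.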